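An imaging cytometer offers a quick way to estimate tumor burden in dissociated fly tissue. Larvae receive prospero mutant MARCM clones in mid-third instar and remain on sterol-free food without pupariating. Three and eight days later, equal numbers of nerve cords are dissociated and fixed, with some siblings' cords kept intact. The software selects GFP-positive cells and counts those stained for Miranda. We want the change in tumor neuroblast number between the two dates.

Start with what produces a recorded cell. If a cord contains N tumor neuroblasts, a fraction r is recovered, and a fraction f of those is detectably green, the count is G = rfN. With equal recovery,

G(8)/G(3) = [N(8)/N(3)] × [f(8)/f(3)].

The instrument's ratio therefore measures cell number only if f stays constant. Here f falls, because late-induced mutant neuroblasts become quiescent-like over about a week and many lose GFP while retaining Miranda. Constant N can thus yield declining G.

To remove f, remove the GFP gate. Count all Miranda-positive cells per cord, M, accepting nuclear staining and small cells. Dissociation destroys the positions that identify normal neuroblasts, so estimate their contribution, B, from uninduced animals matched for age, diet and handling. With sparse induction, M − B approximates rN, giving

N(8)/N(3) ≈ [M(8) − B(8)]/[M(3) − B(3)].

Equal recovery is an assumption, so check this estimate by counting clusters of extra Miranda-positive cells in the intact cords. Finally, calculate f ≈ G/(M − B) for each sample. No established value exists that could replace this measurement.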